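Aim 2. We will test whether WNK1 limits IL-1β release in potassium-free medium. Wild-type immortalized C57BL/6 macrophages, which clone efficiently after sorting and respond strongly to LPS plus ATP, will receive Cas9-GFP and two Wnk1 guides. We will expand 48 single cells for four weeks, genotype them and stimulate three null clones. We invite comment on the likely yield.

Review. Poor recovery from the sorter is the customary objection, but this line clones well. My concern is the month between making the change and counting its carriers. Any such count reflects survival as well as creation, so a handicapped class shrinks before anyone sees it. In dividing T cells carrying an HIV reporter, for instance, integrated copies dwindle within a week, probably because cells expressing them are outgrown. A late sample then misreports how much integration took place.

Here the handicap is losing both Wnk1 alleles in a cell with working NLRP3. Greater chloride and potassium loss encourages inflammasome activation, and the nulls probably die by pyroptosis, although the evidence is limited and indirect. I expect wild-type and heterozygous clones, with few nulls or none. Falling back on heterozygotes would wrongly suggest that WNK1 is irrelevant, since one allele still restrains NLRP3.

The aim should be rewritten around this apparent selection against stable nulls. Parents deficient in NLRP3, ASC or caspase-1 give roughly 20% null clones, but lack the very response to be measured. I recommend immortalizing macrophages from homozygous floxed Wnk1 mice carrying CreERT2 and expanding them with the gene intact. Delete it with 48 hours of 4-hydroxytamoxifen, at a dose titrated by immunoblot. Omit cloning, and stimulate promptly beside treated controls.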